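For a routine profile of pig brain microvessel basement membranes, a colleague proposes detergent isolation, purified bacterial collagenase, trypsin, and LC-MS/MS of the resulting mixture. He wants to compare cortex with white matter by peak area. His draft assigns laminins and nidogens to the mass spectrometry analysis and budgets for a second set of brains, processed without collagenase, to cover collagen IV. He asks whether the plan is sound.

The digestion is sensible, but ordering more brains is premature. The draft assumes that collagenase will leave too little collagen IV signal to use. In detergent-isolated retinal vascular basement membranes, collagen IV remains a leading component when the whole digest is analyzed. Intense peptides from its non-collagenous NC1 domains might explain this, or the protein may simply be abundant enough to rank high despite large losses. Pig brain may give a different rank, so he should expect detection and run a pilot, adapting the retinal amounts to his yield.

1. Save some starting material. Suspend the remaining washed membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and incubate for 24 hours at 37°C.
2. Keep all the liquid, because it contains the released collagen IV. This is the step that matters most.
3. Reduce with 10 mM DTT for 1 hour at 37°C, and alkylate with 50 mM iodoacetamide for 15 minutes at room temperature.
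4. Add 1 µL sequencing-grade trypsin and incubate overnight at 37°C. Confirm complete dissolution by centrifugation and microscopy.
5. Desalt the whole digest, inject 2 µg in triplicate, and search with trypsin specificity.
6. Divide the summed collagen IV area by the area of matrix proteins only, since cellular carryover varies. Record the share and chain ratio across replicate preparations. An α1 to α2 ratio near two would not prove good recovery, because equal losses leave it unchanged.
7. Search one digest again with relaxed specificity plus hydroxyproline, since signal share may understate content. If the share rises substantially, try the broader search or NC1 peptide standards. If both searches give weak signals, look for residue and immunoblot the saved material before calling the protein scarce.

He should hold the extra order and, if the pilot signal is strong, compare collagen IV in the same identically prepared digests as the other proteins.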